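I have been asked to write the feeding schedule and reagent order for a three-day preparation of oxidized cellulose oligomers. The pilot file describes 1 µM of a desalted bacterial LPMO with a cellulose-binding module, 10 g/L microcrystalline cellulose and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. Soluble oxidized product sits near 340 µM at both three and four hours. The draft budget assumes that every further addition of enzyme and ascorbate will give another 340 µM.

A curve like this flattens when any one requirement fails, whether that is active enzyme, reductant or accessible cellulose. At about one ascorbate per cut, I can account for only a third of the reductant. Bound products and side reactions hide some consumption, yet enough could remain to drive new enzyme.

That makes the draft risky. Unneeded ascorbate can reduce what each enzyme dose delivers, probably through peroxide damage. The mechanism is inferred and the penalty varies, so I need a measurement before ordering.

I will divide a stalled pilot five ways: no addition, LPMO only, ascorbate only, both, and cellulose with ascorbate, using the original doses. After about 20 hours I will filter, treat with endoglucanase, and measure oxidized dimers and trimers chromatographically, comparing dilution-corrected gains over the control.

If LPMO alone revives the reaction and the combination does no better, my first feed will be enzyme only, and its measured gain goes into the budget. Ascorbate must run out eventually, so I will repeat the split before fixing each later feed.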